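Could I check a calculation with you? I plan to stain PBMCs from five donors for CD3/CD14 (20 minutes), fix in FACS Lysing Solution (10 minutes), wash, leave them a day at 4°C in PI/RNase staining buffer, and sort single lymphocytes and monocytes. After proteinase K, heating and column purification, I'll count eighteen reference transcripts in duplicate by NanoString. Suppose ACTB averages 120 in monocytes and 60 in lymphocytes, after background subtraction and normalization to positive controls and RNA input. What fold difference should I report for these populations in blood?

NanoString counts a transcript only when a capture probe and a reporter probe both bind to an intact stretch of about 100 bases. It copes well with formaldehyde-fixed, partly fragmented RNA, but that stretch has to survive.

So what happens to it here? FACS Lysing Solution fixes the cells and also leaves their membranes permeable. I wondered first about RNA decaying or leaking during the day's wait, though cold storage in RNase-free buffer would probably cost you only a modest amount. Your buffer, however, contains RNase, which is there to destroy RNA so that PI reports DNA alone. It can enter these cells just as PI does, and 4°C slows it without stopping it. Ten minutes of fixation won't protect mRNA from a day of that, and proteinase K and heating can't restore what has been cut.

I would therefore expect most of the mRNA to be gone before you sort. ACTB normally gives thousands of counts or more at ordinary inputs, so 60 and 120 fit with scraps remaining. Could the loss cancel in the ratio? Only if both populations lost the same fraction, and we can't assume that when they differ in size, cytoplasmic protein and their own RNases. The positive controls are added after the damage, and normalizing to input can't tell you which fragments survived.

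The arithmetic gives 2-fold, but you shouldn't report that, or any fold difference for blood, from this preparation.

I'd stain and sort live cells, kept cold, straight into RNA lysis buffer, using scatter and pulse width to select singlets. If you must fix and wait, use RNase-free buffer with an RNase inhibitor, and DAPI if you need a DNA stain. Then calculate the ratio within each donor, and say whether it is per cell or per amount of RNA.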